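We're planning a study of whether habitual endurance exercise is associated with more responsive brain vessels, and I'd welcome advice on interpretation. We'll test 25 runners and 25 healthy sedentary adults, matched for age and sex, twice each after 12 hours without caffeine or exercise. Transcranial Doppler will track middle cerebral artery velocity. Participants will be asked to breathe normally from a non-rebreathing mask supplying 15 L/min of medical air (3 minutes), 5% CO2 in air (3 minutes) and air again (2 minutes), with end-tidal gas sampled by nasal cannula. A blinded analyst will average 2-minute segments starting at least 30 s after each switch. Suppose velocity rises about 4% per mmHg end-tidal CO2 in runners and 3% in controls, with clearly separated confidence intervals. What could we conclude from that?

If I imagine this result proving wrong despite matching, blinding and good repeatability, I look first at the CO2 denominator, because a sampling error tied to breathing pattern would recur at both visits. Room air leaking into the mask mostly weakens the stimulus, which dividing by end-tidal CO2 handles. Mask gas entering the cannula is different: air lowers the baseline reading considerably, while 5% CO2, at about 36 mmHg, barely lowers the hypercapnic one. That inflates the apparent step and reduces calculated reactivity.

Could shallower breathing in controls explain the gap? Roughly, a true 8 mmHg step would have to read as nearly 11, requiring about ten percentage points more dilution across the control group. I can see that in an occasional mouth breather, but it seems unlikely as an average difference between healthy resting groups. Your values are also in the usual range, which argues against gross dilution. I'd confirm clean expiratory plateaus and similar baseline readings with the mask on and off.

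Next I wonder about timing, since velocity may still be climbing at 30 seconds. That affects only a small part of a two-minute average, and end-tidal CO2 is climbing too, so it is unlikely to create a one-third difference. Using the final two minutes reduces it further.

Finally, CO2 can raise blood pressure and thereby velocity. The gap amounts to roughly eight percentage points of velocity, so even with entirely passive flow, runners would need about 6 to 7 mmHg more pressure rise than controls. That is unlikely with this mild stimulus, although recording pressure would help.

I'd conclude that these runners have about one-third greater middle cerebral artery velocity reactivity to CO2, supporting an association between habitual endurance exercise and more responsive brain vessels. It wouldn't establish that running caused the difference, and velocity represents flow only insofar as arterial diameter stays constant.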